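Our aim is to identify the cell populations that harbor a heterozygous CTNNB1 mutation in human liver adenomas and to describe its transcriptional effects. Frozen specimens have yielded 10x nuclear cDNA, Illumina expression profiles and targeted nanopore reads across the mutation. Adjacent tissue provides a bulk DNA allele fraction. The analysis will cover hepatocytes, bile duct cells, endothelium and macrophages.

A quick analysis could place the mutation in populations that never carried it, since well-supported consensuses with valid barcodes can still yield excess mutants. We will therefore proceed as follows.

1. We will list the CTNNB1 barcode and UMI pairs found by Illumina in retained nuclei.
2. We will genotype from quality-weighted UMI consensuses twice, using all barcode-matched reads for permissive calls and only listed pairs for strict calls.
3. We will expect a mutant fraction of about one to two times the bulk allele fraction, and raise support thresholds if either set greatly exceeds it.
4. We will name carrier populations from strict calls alone. Fewer calls can make a population look clean by chance, so poorly covered ones will be reported as unresolved.
5. We will use permissive calls only to compare expression within carrier populations, confirming effect directions with strict calls.

Macrophages that remain mutant under strict calling will go to single-nucleus DNA testing before any filtering. The disagreement over microglia in cortical dysplasia shows why a presumed negative lineage needs verification.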